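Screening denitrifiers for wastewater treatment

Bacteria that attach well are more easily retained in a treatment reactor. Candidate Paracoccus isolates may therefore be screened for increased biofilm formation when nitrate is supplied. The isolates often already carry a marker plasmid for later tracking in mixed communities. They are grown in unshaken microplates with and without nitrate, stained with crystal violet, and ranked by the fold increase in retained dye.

A useful ranking depends on where that dye lies. Cells respiring nitrate may accumulate on the oxygen-depleted bottom, while another population forms a collar at the waterline. When both are dissolved together, a thick, unresponsive collar pulls the ratio toward one. A bottom film that contributes a fifth of the untreated stain can double while the total rises only 20%, so a good candidate could be discarded.

Even a plasmid backbone can thicken this collar. The evidence comes from Shewanella and may not extend to Paracoccus, so test each marked isolate beside its plasmid-free parent under both nitrate conditions.

After staining and drying, image every well in profile and through its base. Grade collar and bottom independently, and only then add solvent. Compare marked and unmarked cultures to reveal any shift due to the plasmid or its selection. Where collars are slight, total absorbance is adequate. Where they dominate or differ among isolates, rank candidates by the nitrate response in bottom images taken under identical lighting, and report the totals alongside.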